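The yeast ADH2 promoter is used to switch on protein production once glucose is gone. It works strongly in cells cultivated on ethanol, but poorly in minimal-medium batches that pass from glucose to ethanol, possibly because protein synthesis falters at the transition. More generally, what cells do at their destination depends on how they spent the preceding hours or days.

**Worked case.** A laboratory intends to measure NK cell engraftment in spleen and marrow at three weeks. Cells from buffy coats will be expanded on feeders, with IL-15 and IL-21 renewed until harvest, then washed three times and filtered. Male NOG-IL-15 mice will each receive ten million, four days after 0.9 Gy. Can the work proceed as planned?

The destination here is the mouse, and the formative period, equivalent to the yeast's glucose phase, is the cytokine culture. Whereas the yeast underperform, these cells probably arrive too active, however often they are washed. Recipients can lose weight within two days, with some donors severely enough to end the experiment early.

The plan needs a cytokine-free rest. For the final two to four days, culture the washed cells in RPMI with 10% serum, starting near a million per mL and allowing extra for losses. This can avert the weight loss and accompanying IFN-γ release without apparently reducing engraftment. Confirm it for each donor in a few irradiated mice, weighed daily.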